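Small eyes and low weight can mark the supposed controls of one conditional Atf4 mouse line. The DNA inserted to permit later deletion has already broken the gene. Deleting it therefore adds nothing, and questions about particular tissues need a different line or method.

Uncoated steel can be an equally poor reference for antiviral coatings. Over a day of wet contact, it can deplete some viruses so far that a good coating seems useless. Brief drying, under which steel does little, can reveal the coating's activity. Both comparisons fail because the control has travelled most of the way already.

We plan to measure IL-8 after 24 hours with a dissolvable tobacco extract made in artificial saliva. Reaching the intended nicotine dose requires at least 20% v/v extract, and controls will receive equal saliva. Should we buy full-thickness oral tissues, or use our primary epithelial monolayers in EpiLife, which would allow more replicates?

Either design imposes a heavy exposure on its controls, and whatever response that consumes is unavailable to the treatment. Saliva is the counterpart of the insertion and the steel, and could make tobacco appear inactive. Steel is the closer match, because its interference depends on conditions that we can change.

In monolayers, even protein-free saliva at 5–20% can elevate IL-8 as much as about 15-fold without affecting viability. Tissues show no consistent IL-8 rise, even with undiluted saliva. This difference is unexplained and thinly documented, and the tissues' sensitivity to products still needs checking.

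1. Choose the tissues, preferably with complete saliva containing mucin and enzymes.
2. Apply 20–100% blank saliva apically, alongside buffer and air-exposed controls.
3. Accept a percentage only within a preset tolerance. Check any added endpoint separately, since IL-6 can fall.
4. Confirm a clear response to a known inflammatory stimulus.
5. Test the extract with total saliva held constant across doses.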